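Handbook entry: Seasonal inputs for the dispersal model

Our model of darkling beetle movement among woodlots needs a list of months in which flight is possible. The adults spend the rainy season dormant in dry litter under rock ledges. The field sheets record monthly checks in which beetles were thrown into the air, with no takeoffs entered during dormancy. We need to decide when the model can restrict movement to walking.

Retest before switching flight off for any month.

1. Treat those zeros as unresolved, because dormant beetles capable of flight may ignore being thrown.
2. Stand an earthen tile in a tray, clear of the walls, and half cover it with water. The moat blocks walking away.
3. Put about 20 randomly collected beetles on the wet, exposed surface. Their aversion to wetness gives them a reason to leave.
4. Count takeoffs monthly, recording water entries separately, since those are not flights.
5. Allow flight in months with takeoffs. Estimate distances separately, because takeoff does not show endurance.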